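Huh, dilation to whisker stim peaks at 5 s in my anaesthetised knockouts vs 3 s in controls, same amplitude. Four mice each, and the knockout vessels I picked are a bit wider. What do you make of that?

It could be real, but my first suspicion is vessel selection. Dilation tends to start in small, deeper branches and spread upstream, so larger surface arteries can peak later. Two seconds is a lot for a modest size difference, though, so that may not be all of it. If you use isoflurane, it may widen the gap by delaying arteries over about 50 µm most. That may not hold in every preparation, so check it in your controls.

Plot time to peak against baseline diameter, coloured by genotype, and compare vessels of matching branch order and depth. If both groups fall on one line, size is the likely explanation. Bear in mind that the knockout might itself widen vessels, which is why branch order is the safer match.

Next I'd suspect anaesthesia. Deeper anaesthesia or raised CO2 can both widen vessels and slow responses, which would explain both observations. Compare doses, breathing rates, temperature and time since induction.

Look at the trace shapes too, since the peak of a broad plateau jumps around with noise. Onset and time to half maximum are steadier. A late onset suggests slower signalling or conduction, whereas a normal rise with a late peak suggests a prolonged response.

Treat each mouse as one data point, so four per group is only a lead. Next time, choose vessels blind by a fixed rule, interleave genotypes and monitor CO2 if you can. If the delay survives that, ideally in awake animals too, I'd believe it.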